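A persistent slow dimer can flag defective G6PD

On partially native PAGE, purified wild-type human G6PD made in E. coli runs mostly as monomer, roughly 70%. Some severe (Class I) variants give less monomer and more of the slowest of three bands near the 116 kDa dimer position. These variants show no tetramer on size-exclusion chromatography and have little or no activity, up to about a third of wild type. Reading a strong dimer band as healthy assembly would therefore favor defective protein. Results differ between labs, so check the pattern in your own system.

The pattern occurs with mutations both at and far from the structural NADP+ site. The likely explanation is that impaired NADP+ binding distorts the dimer. However, the mutations could disturb the fold directly, so the band does not prove that NADP+ binding is lost.

By default, run wild type alongside your variants and let activity decide which are functional. A workable recipe is to incubate 850 nM protein in 50 mM Tris (pH 7.4) and 150 mM NaCl for 30 minutes at 23 °C. Add Laemmli sample buffer lacking SDS and reductant, immediately run the unboiled sample on an SDS gel, and detect it by Western blot. Quantify the monomer and each dimer-region band separately, comparing with wild type over at least three repeats.

Before scoring unknowns, run wild type and a known Class I variant this way, and measure activity in the same preparations. If the low-activity variant consistently shows more slow dimer and less monomer than wild type, use the pattern as a flag against your own baseline. If the proteins look alike or the pattern reverses, rely instead on activity, thermostability and size-exclusion chromatography.

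A normal gel does not establish normal function. Most milder (Class II to IV) variants run like wild type, and at least one mutant that forms no tetramer and has reduced activity still runs mostly as monomer. The monomer difference also depends on conditions. On size-exclusion chromatography in phosphate at pH 8.0, at least one slow-dimer mutant gives as much monomer as wild type, so look for missing tetramer there. The gel readout is unproven in lysates, patient samples and other gel formats, so repeat the check before extending it to them.

Where your controls reproduce the pattern, treat excess slow dimer as a suspected defect and confirm it by activity. Call a variant normal only after measuring its activity and thermostability.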